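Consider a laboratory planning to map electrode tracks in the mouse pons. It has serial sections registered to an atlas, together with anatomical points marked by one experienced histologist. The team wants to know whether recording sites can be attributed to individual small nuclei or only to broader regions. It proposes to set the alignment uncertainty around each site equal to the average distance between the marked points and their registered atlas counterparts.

Every such distance arises from two attempts to locate one feature, the histologist's and the algorithm's. The result, called target registration error (TRE), contains both errors, and placement error dominates once registration is good enough. Repeating the marks reveals scatter but leaves a consistent bias invisible.

When hindbrain sections simulated from a mouse Nissl atlas are accurately registered back to it, an expert's error can be around four times the algorithm's. The ratio should not be assumed for another annotator, and it can nearly vanish with a weaker algorithm. If placement also dominates in these real sections, however, the team could give up anatomical detail that its alignment supports.

Checking costs one simulation and one extra annotated stack.

1. Cut the atlas into oblique slices, remove incomplete slices at the ends, and thin the rest to the real section spacing.
2. At 25 µm per pixel, give each slice a random rotation below 2.5° and a shift below 10 pixels in each direction.
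3. Add warps taken from real registrations, vary the contrast, and store all transforms.
4. Keeping the transforms hidden, ask the histologist to mark 20 scattered atlas landmarks here and in the real brains.
5. Register the simulated stack. Report the histologist's and the algorithm's mean distances from the true positions beside their combined TRE.

The simulated algorithm error is unsuitable as the uncertainty around real recording sites. It is probably optimistic, as a distorted atlas may be easier to align than tissue.

Instead, compare real TRE with the histologist's simulated error. If real TRE is much larger, inspect overlays for misregistration or ambiguous anatomy. If it is clearly smaller, revise the simulation. If the two are similar, TRE is probably near the histologist's limit.

Where independently marked TRE, labelled as combined error, already meets the tolerance for a nucleus, accept the alignment. Where the histologist's limit appears to prevent that, try better landmarks or fiducials before settling for broader regions.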